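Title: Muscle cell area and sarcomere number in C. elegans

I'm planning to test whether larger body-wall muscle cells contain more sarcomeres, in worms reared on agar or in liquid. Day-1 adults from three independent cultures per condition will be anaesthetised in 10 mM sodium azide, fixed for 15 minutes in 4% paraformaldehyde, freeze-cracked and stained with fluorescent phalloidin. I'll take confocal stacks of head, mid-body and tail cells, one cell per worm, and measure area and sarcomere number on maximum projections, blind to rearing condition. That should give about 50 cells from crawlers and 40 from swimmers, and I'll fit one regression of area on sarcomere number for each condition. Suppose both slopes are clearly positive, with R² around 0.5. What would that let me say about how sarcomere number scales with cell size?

It helps to follow a cell from the worm to its point on your plot. It starts with a size and shape tied to its position: head cells are generally smaller, mid-body cells larger, and tail cells narrow with the body. Azide, fixation and freeze-cracking may then alter its dimensions, but a fairly uniform change would mainly rescale area and leave the count intact. Phalloidin reveals the actin lattice, so your area is really the contractile footprint, and projection foreshortens it where the cell curves. A tilt of 25 degrees loses only about 10%, which is unlikely to create the relationship if you choose cells lying reasonably flat.

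The larger loss comes at the last step, when the cell enters the regression and its position is left behind. Because region affects both area and the number of sarcomeres across the cell, three clusters can produce a convincing line even with no relationship inside any cluster. As a rough calculation, three evenly spaced groups about two within-region standard deviations apart on both measures would give an R² near 0.5 on their own. That separation is quite plausible in age-matched animals with such stereotyped anatomy, where equivalent cells vary little and counts span only a few integers. Getting the same result in crawlers and swimmers would not resolve this, since they share that anatomy.

You could therefore say that, across the body regions sampled, larger cells tend to have more sarcomeres in both conditions. You could not read the slopes as scaling among comparable cells, or as evidence that cells add sarcomeres as they enlarge. I would expect region to explain much of the trend and the within-region relationship to be weaker. Record region, and ideally cell identity, then fit area against sarcomere number with region and condition included. With only about 13 to 17 cells per region per condition, those slopes will be imprecise, so concentrating extra sampling on one identified mid-body cell would give the cleanest test.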